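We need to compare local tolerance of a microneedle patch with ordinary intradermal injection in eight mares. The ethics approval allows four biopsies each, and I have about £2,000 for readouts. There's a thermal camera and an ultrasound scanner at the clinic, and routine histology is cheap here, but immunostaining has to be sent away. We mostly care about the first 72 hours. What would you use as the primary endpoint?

I'd use the increase in skin thickness on ultrasound, summarised as area under the curve over 72 hours. It is continuous, captures both the size and duration of swelling, and uses no biopsies.

Give each mare both treatments, randomised to opposite sides of the neck, and analyse the eight paired differences. Scan at baseline, 30 minutes, and 2, 6, 24, 48 and 72 hours. Start the primary calculation at two hours so that the injected bleb contributes less. Use your highest frequency linear probe, ideally 15 MHz or more, with plenty of gel and minimal pressure, and measure coded images. If repeat practice scans agree poorly, use caliper skinfold thickness instead.

Spend the biopsies on one per treatment at 24 and 72 hours. The 24 hour punches need their own sites, at least 5 cm from those you scan. Blinded H&E scores, tenderness and temperature make good secondary endpoints, with thermography too sensitive to draughts and sunlight to lead. Clip all sites gently two days ahead and take thermal images before applying gel. Avoid shaving and scrubbing, which can leave microscopic ulcers for days in skin that looks normal and mask epidermal damage from the patch. If the patch needs shaved skin, prepare all sites alike and reassign a few biopsies to prepared but untreated skin.

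The budget should comfortably cover 32 H&E samples, and you can keep the blocks for immunostaining if anything needs explaining. Eight mares will only reliably reveal fairly large differences, so decide beforehand how much extra swelling is acceptable and compare your confidence interval with that.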